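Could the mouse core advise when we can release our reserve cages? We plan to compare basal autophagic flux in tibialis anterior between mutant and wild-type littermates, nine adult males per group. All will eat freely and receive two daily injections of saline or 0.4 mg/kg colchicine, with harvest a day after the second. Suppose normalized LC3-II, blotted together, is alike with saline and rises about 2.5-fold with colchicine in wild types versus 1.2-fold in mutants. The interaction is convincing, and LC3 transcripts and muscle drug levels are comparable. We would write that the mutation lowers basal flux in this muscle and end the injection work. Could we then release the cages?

What does the pattern say? Similar LC3-II with saline could hide very different turnover. Colchicine slows autophagosome clearance, and the mutants then accumulate much less. That points to lower flux. Could they simply have an existing clearance block? With normal formation, I would expect a raised saline level, and there is none.

Could colchicine itself create the difference? It can upset the gut and reduce eating, and fasting stimulates muscle autophagy. But this is a short course at a customary dose, given to freely fed littermates. To explain the gap, appetite would have to differ sharply by genotype, or drug-induced fasting would have to dominate the signal. Nothing here suggests either. What about muscle injury? Overt colchicine myopathy is mainly a concern with longer or heavier exposure. Losing microtubules can also slow autophagosome formation, but the wild-type rise shows that the assay has a useful range. Results in fed mice differ between laboratories, and some see no such rise.

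Did the mutants get a weaker block, or have less LC3 to work with? Comparable muscle drug levels and transcripts make both unlikely. Shared blots remove transfer differences between membranes. Are the numbers enough? Nine per group with a convincing interaction tests the right comparison, and the claim is confined to the muscle measured.

I see no specific doubt that warrants more injections. If the results come out as described, I am fairly confident that the mutation lowers basal autophagic flux in the tibialis anterior of adult males. You can write that, end the injection work and release the reserve cages.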